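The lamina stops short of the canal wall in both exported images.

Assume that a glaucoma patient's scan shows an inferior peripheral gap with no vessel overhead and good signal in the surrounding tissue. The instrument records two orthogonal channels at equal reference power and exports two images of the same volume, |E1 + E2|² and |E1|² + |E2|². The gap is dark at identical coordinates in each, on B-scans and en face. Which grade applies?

Grade it as a disinsertion. A peripheral gap is in doubt when it has been seen only with polarization-dependent detection, as in conventional OCT. Such detection can overlook light coming back from the tissue and paint a false band next to the lamina, even over many slices. Had you only the first export, you would have to call this gap suspected.

Your second export, however, adds the intensities of the two channels, which makes it polarization-independent. A false band of that kind fills in there, whichever tissue changed the polarization, and this gap has stayed dark. Because both images come from one volume and the coordinates agree, you are also looking at the right slice. Vessel shadow and poor signal have already been excluded.

There is no need for a second instrument or a note about possible birefringence artifact. Save the paired views, record the clock-hour position and extent in your usual way, and enter the finding as a laminar disinsertion, a probable structural defect.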